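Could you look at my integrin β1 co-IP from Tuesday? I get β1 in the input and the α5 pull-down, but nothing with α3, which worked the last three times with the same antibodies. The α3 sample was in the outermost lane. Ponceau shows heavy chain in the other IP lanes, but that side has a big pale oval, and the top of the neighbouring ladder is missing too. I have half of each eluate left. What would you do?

This looks like a failed transfer, most likely from an air bubble or poor contact at the edge of the sandwich. Even an IP that captured no β1 should show heavy chain, and nothing in the IP would erase part of the neighbouring ladder. I'd rerun the remaining eluates before changing anything else.

Run the input, α3, α5 and your negative control together, with α3 in a central lane and sample buffer in any empty wells. Warm the eluates until the SDS redissolves, spin briefly, and load all that remains to match Tuesday's amounts. Keep the same reducing conditions, since some β1 antibodies are sensitive to them.

Assemble the sandwich under transfer buffer, wetting the membrane completely in methanol first if it's PVDF. Roll out bubbles after laying down the membrane and again after the filter paper, right out to the edges. If the cassette feels loose, replace the sponges, because flattened ones give the same sort of patch.

Stain with Ponceau and photograph it before blocking. You want a complete ladder, an even background around 110 to 130 kDa where β1 runs, and heavy chain in the α3 lane. As this is the last of your sample, keep the gel in transfer buffer until you've seen the stain. Protein under a bubble often stays in the gel, so you may be able to recover it on a fresh membrane for a qualitative answer.

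If the transfer is even but heavy chain is still missing, the antibody or beads were probably omitted or lost during washing. If heavy chain is present but β1 isn't, probe for α3 to see whether the IP caught its target. Either way, you would then repeat from fresh lysate, saving the unbound fraction. With three good runs behind you, though, I expect the band to be back.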